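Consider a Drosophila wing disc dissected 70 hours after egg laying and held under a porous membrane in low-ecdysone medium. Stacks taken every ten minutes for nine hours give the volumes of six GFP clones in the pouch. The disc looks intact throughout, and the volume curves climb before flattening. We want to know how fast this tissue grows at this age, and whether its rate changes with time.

Culture such discs with 8.3 ng/ml adenosine deaminase (ADA) before interpreting the flattening. The reason follows from what a clone's volume records.

A clone grows as dV/dt = gV, so between two times its mean rate is g = ln(V₂/V₁)/(t₂ − t₁). As a simple model, write g = r × m, where r is the tissue's own rate and m describes how well the culture supports it. A movie gives only the product. Falling r and falling m can therefore produce identical curves, and measuring more clones cannot separate them.

We must instead change m. Extracellular adenosine can inhibit proliferation, and larvae remove it with secreted deaminases. Adding ADA supplies that activity to the dish. Siblings placed in ADA or vehicle at dissection should share r, so longer growth with ADA means the plateau depended on the medium.

This argument predicts neither the size of the benefit nor the best dose, and the supporting experience is qualitative. If your siblings behave alike, examine oxygen, compression and then insulin. The juvenile hormone analogue methoprene reportedly offers no improvement.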